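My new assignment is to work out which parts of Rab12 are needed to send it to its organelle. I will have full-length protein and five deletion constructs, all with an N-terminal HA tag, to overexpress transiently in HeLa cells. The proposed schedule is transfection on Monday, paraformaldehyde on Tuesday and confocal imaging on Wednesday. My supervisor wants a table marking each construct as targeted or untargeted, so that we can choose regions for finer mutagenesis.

An aldehyde-fixed cell keeps its soluble protein along with whatever sits on membranes. Even full-length HA-Rab12 looks diffuse in HeLa cells prepared that way, so my positive control could land in the untargeted column. Swapping the tag to the other end won't rescue the table. Draining the cytosol first gives a Golgi pattern, in all likelihood by removing free Rab12 that outshines the bound fraction.

I'll therefore give unfixed coverslips 5 minutes on ice with 40 µg/mL digitonin in 20 mM HEPES (pH 7.2), 110 mM potassium acetate and 2 mM magnesium acetate. Then I'll wash in plain buffer, fix, and label HA and a Golgi marker.

Each deletion also needs a directly fixed twin, since a blank extracted coverslip could mean either no retention or no expression. My column heading should read "retained at the Golgi after washing."

Other groups' results are mixed, so full-length protein goes first, beside soluble GFP and untransfected cells. I'll start on the deletions once GFP clears and full-length Rab12 lines up with the marker.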